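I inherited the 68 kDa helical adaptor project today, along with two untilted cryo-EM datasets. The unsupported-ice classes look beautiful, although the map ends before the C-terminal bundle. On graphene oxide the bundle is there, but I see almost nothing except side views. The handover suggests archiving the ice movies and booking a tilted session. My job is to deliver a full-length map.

That short map only tells me about the majority. Whole molecules could be hiding underneath, in the views I lack. I'll restore every ice particle, drop the big bundle-free classes, and rerun 2D with more classes until nothing new appears. I won't rely on 3D sorting, which can separate them less cleanly. Classes with clear helices and the bundle get merged with the graphene oxide particles if their angles are complementary. Precedent is thin, so I'll count my yield. Failing that, I'll test 30–35° tilts, which cost signal but might help.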